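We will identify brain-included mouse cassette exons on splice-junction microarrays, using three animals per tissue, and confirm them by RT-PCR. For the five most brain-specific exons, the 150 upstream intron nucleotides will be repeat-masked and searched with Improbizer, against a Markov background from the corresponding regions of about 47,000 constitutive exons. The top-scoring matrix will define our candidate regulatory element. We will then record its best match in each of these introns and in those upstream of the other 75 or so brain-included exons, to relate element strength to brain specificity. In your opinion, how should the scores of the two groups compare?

A best-match score measures how closely a sequence resembles the matrix, and this matrix will be built from five of the sequences being scored. Those five introns supply only about 750 nucleotides, fewer after masking. Improbizer will adjust site positions and base frequencies to fit them as well as possible, with each intron contributing roughly a fifth of the evidence for its own match.

Suppose no regulatory element exists. Five introns offer roughly 140 to the fifth power, or tens of billions, of possible site alignments, so a convincing shared pattern will still emerge. The five will score highly because their chance features are written into the matrix, while the other 75 will get ordinary best-of-150-nucleotide scores. Since the five were also chosen as the most brain-specific, element strength will appear to track specificity. With so few training sequences, this effect could easily account for the whole gap.

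The large constitutive background corrects for ordinary composition, such as pyrimidine richness, but cannot remove this fitting advantage. RT-PCR confirms the splicing, which says nothing about the motif. A real element could be present, but it would produce the same ordering.

The five should therefore score clearly higher than the other 75 whether or not the element has any function, and that difference cannot show a link to brain specificity. The useful comparisons exclude the training introns: test whether the 75 score above composition-matched introns from cassette exons without brain preference, and whether score tracks specificity within the 75. Repeating the entire search on many random sets of five introns will show how large a gap fitting alone creates. If the top five must be included, score each with a matrix trained without it. A motif that survives these checks merits mutation in a minigene.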